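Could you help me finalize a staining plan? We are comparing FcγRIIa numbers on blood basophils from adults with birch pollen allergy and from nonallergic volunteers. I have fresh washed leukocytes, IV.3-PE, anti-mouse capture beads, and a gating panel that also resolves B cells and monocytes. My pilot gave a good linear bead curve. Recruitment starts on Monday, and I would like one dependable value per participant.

Your most important addition is an FcγRIIb block in every FcγRIIa tube. At saturation, IV.3 also binds FcγRIIb, which outnumbers FcγRIIa roughly tenfold on basophils. A difference between your groups could therefore come from the wrong receptor, and neither dilution nor background subtraction solves that.

1. Keep the cells on ice in azide-containing buffer and add a validated Fc block, such as Human TruStain FcX. Confirm that staining is comparable with and without it.
2. Incubate with unlabeled aglycosylated 2B6 (N297Q), 10 µg/mL, for about 15 minutes.
3. Without washing, add saturating IV.3-PE and your gating panel for about 20 minutes, then wash cold.
4. Stain beads in each run at the same IV.3 concentration, having titrated on both beads and cells.
5. Fit log capacity against log fluorescence, convert the cell signals, and subtract the converted fluorescence-minus-one background. Report antibody-binding sites per cell.

Experience elsewhere is mixed, so run an unblocked comparison too. With 2B6, B cells should fall almost to background while monocytes hold steady. Increase the 2B6 if B cells stay positive.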